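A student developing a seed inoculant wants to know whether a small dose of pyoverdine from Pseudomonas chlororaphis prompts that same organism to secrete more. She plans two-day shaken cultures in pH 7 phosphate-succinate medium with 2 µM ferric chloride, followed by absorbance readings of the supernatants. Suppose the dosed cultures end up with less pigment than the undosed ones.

1. Would that rule out stimulation?

No. In Pseudomonas putida GB-1 in this medium, 2 µM FeCl3 itself induces synthesis, masking the stimulation by its own pyoverdine.

2. Which control reveals that stimulation?

Fresh 2 µM FeSO4 does, because it leaves GB-1's background production negligible. She should assume the salt could affect her species too.

3. What should she run next?

She should measure OD600 and supernatant A400 in undosed two-day triplicates with no iron or 2 µM of either salt. She should then test dosing with the salt giving good growth and negligible pigment, probably fresh FeSO4.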